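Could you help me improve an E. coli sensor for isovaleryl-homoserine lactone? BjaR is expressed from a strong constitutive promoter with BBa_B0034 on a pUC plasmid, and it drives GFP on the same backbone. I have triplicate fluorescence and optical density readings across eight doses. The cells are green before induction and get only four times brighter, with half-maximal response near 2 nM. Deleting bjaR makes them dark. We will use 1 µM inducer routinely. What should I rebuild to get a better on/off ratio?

Cut BjaR translation about a hundredfold. Your deletion shows that the background needs BjaR, and this construct probably makes a huge excess. Surplus activator turns on transcription without ligand and can also depress induced output, so expect a severalfold lower baseline and possibly a brighter plateau. Weakening GFP translation would dim both states.

1. Replace BjaR's ribosome-binding site with BBa_B0033, nominally 1% of BBa_B0034. Also build a weaker version with an inefficient start codon. Keep GFP translation strong.
2. Run full dose responses beside the original, subtracting autofluorescence from fluorescence per optical density.
3. Fit S = b + (a − b)c^h/(EC50^h + c^h), where c is dose, b baseline, a plateau, EC50 the half-maximal dose and h the Hill coefficient.
4. Choose the highest S(1 µM)/b, provided the baseline is measurable and EC50 × 19^(1/h) stays below 1 µM.

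The first cost will be a higher EC50, but with h near 1 you can afford about 50 nM. Nominal strengths are only guides, so let the curves decide.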